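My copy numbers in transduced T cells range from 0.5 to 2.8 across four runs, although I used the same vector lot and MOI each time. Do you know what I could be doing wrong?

You may not be doing anything wrong. My best bet is that the cells differ at transduction, since donor and activation state strongly affect uptake. Fix the interval after CD3/CD28 stimulation, usually 24 hours for lentivirus, and record viability and CD25 that day.

Next, the same MOI doesn't guarantee the same exposure, because vector concentration matters too. Count just before transduction, keep volume, vessel, enhancer and density constant (about a million cells per mL), and use single-use vector aliquots.

The third possibility is harvest timing. Unintegrated DNA and carryover plasmid inflate early measurements, so collect on a fixed day, ideally 10 to 14 days after transduction.

The quickest check is to rerun all four DNA samples on one plate and compare them with any flow data you have. If the spread disappears, the assay was responsible. If copies track the percentage of positive cells, transduction really differed. High copies without more expression, especially in early harvests, suggest unintegrated DNA.

For the next run, include a frozen reference donor and transduce in triplicate. If the reference holds steady across runs while other donors vary, titrate each donor with three or four vector doses and use the one that hits your target.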